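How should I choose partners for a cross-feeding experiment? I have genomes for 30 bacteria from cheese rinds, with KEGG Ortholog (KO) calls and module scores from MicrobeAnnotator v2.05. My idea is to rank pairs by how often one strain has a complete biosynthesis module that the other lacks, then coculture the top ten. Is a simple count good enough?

Counting now could pair false producers with partners that need nothing. Your annotator accepts any hit to KOfam profiles lacking bit score thresholds, while existing thresholds miss some real genes.

First delete KOs with no numeric threshold in your release's metadata. Restore only hits reaching the profile's lowest training-sequence score, or leave dependent modules unassessed.

Then check each unannotated protein's unfiltered hits, keeping those with E ≤ 1e-5 and at least half the threshold score. Add a KO only if they all agree. Recalculate completeness before ranking your pairs.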